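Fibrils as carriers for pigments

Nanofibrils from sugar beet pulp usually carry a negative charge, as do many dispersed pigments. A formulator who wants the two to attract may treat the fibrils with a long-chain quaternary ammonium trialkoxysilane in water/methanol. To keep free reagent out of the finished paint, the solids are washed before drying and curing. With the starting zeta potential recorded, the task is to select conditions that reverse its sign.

When washing precedes curing, the silane must become resistant to washing while still in the bath. The customary pH 4 is poorly suited to this purpose. It keeps silanols from condensing quickly, which probably explains why even a large excess can rinse away almost completely.

The better starting point is pH 8. Hydrolyze the silane at that pH for two hours, combine it with the fibrils in approximately 2:1 water/methanol, and readjust if necessary. Stir for 24 hours at room temperature. Then wash with water, freeze-dry, and cure for one to three hours toward the lower end of 110–150 °C.

This guidance rests on a single pairing of silane and fibril, so its transfer to beet cellulose must be verified. Wash treated and untreated samples with ethanol and measure both in the same medium. A positive zeta potential in the treated sample alone indicates retention, whether by grafting or deposition. The higher pH also yields particles on the order of 10 µm, which could roughen a paint film and should be assessed by electron microscopy.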